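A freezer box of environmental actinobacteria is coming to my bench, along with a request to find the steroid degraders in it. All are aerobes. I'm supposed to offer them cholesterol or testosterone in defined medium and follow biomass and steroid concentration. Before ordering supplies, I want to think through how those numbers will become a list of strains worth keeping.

Each number will come from a strain meeting a steroid in one particular preparation. Some actinobacteria are active only with the right carrier, and which one varies, so a single preparation could make me discard good strains. Better access to the steroid is the probable reason, though it is unconfirmed.

I'll therefore order both methyl-β-cyclodextrin and tyloxapol. Each steroid, at 0.5–1 mM, goes into plain medium, medium with 0.5–1.5% cyclodextrin, and medium with 0.05–0.5% tyloxapol. These are trial doses, which I'll reduce if they slow growth on a known food.

I want paired cultures, with no-steroid and no-cell controls for every preparation. I'll read biomass as protein and extract cells and liquid together for steroid and products.

Holdouts get those three preparations again with another organic substrate. Steroid loss there earns the description "metabolizes." I'll write "grows on" only for loss without that substrate, accompanied by protein above the no-steroid control.

I'll keep anything reproducibly positive in any preparation, and list the rest as showing no detectable metabolism in the media I used.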